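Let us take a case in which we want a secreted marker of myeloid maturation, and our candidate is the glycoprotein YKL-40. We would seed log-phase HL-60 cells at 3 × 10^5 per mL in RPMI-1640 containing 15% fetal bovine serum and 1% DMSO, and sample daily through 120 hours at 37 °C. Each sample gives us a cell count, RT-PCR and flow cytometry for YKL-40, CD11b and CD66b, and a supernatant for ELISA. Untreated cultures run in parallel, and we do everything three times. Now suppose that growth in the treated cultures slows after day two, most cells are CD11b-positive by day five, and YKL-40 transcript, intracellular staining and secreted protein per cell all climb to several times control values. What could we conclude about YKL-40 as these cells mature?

The first thing I would ask is whether dying cells could produce this pattern, since toxicity also slows growth and releases stored protein. To explain your results, though, it would have to raise the transcript, increase the protein retained inside cells and make most of the population CD11b-positive. Leakage does none of these things. Moreover, 1% DMSO is at the mild end of the usual range for differentiating HL-60, and most cells should remain viable through day five. Slowing after day two is what we expect as they leave the cell cycle. Some late apoptosis is likely, but a viability gate and live-cell counts will handle it.

The ELISA normalisation also deserves a look. Protein accumulates over the whole culture, while the untreated cells keep dividing and will probably be crowded by days four and five. Dividing by the final count therefore somewhat favours the treated cultures. You can correct this by dividing each day's increase in YKL-40 by the mean viable count over that interval. It may trim the fold change, but it cannot account for the rises in transcript and staining, which do not depend on that denominator.

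I would conclude that YKL-40 expression and secretion increase as HL-60 cells mature along the granulocytic pathway in DMSO, making it a good candidate secreted marker in this model. Agreement among RNA, intracellular protein and supernatant supports increased production, beyond simple release of an existing store. Weak CD66b would not overturn this, because DMSO-treated HL-60 cells mature incompletely. The experiment does not show that YKL-40 drives maturation, and extending the claim to myeloid maturation generally would take another inducer, such as retinoic acid, and primary cells.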